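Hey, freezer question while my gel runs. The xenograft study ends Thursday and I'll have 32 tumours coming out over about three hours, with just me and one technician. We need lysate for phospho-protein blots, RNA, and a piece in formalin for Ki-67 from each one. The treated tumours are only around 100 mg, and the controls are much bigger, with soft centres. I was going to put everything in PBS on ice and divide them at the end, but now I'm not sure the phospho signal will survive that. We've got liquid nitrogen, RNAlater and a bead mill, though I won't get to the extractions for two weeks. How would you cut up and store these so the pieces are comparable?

Divide and preserve each tumour as it comes out, because phospho signals can change within minutes, even on ice. You have five or six minutes per mouse, so have one person cull and dissect while the other weighs and cuts. Alternate groups, and keep the time since the last dose consistent.

On a chilled dish, cut a 2 to 3 mm slice through the middle for formalin. Take the other pieces from the adjacent firm rim in both groups, avoiding the soft centres, which are probably necrotic. From a 100 mg tumour, allow about 40 mg for histology, 30 to 40 for protein and 20 for RNA. Cut similarly sized rim pieces from controls and freeze spares.

Snap-freeze the protein piece first, ideally within two minutes, and store it at minus 80. Put the RNA piece in ten volumes of RNAlater overnight at 4 °C, then drain and freeze it. Both will easily keep for two weeks. Fix the slice in ample neutral buffered formalin for 24 hours, move it to 70% ethanol on Friday, and score Ki-67 only in viable areas.

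Label everything on Wednesday, using bead mill tubes for protein if they tolerate liquid nitrogen. At extraction, add cold buffer with protease and phosphatase inhibitors to the still-frozen tissue and mill immediately.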